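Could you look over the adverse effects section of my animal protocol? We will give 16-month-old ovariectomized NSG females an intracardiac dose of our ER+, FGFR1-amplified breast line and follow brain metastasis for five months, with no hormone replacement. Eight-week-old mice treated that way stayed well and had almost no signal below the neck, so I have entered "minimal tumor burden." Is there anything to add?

Change that entry to "substantial systemic tumor burden expected." Estrogen dependence varies with the host, and old females can grow metastases in both body and brain with neither ovaries nor supplements. Your young mice therefore give a misleading forecast. Assume nearly every animal will have extracranial disease, track trunk and head signals separately, and write in stopping criteria for body burden, weight loss, breathing and mobility. Some mice may reach these before five months. The evidence across lines is thin, so check yours in a small aged cohort first.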